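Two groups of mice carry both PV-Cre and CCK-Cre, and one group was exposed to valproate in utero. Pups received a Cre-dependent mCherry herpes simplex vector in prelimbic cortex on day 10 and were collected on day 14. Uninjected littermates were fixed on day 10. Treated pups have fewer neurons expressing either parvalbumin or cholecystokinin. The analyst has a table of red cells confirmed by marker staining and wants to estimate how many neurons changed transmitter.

An estimate from that table would be too low, perhaps severely, because requiring a marker removes the affected cells. To see why, follow how a cell becomes red.

Suppose a control region contains N Cre-positive cells, of which a fraction s express a marker. Treatment silences the marker in L cells. A fraction r of these still contain enough Cre at injection, since the protein may outlast transcription or be supplied by undetectable transcription. Treated tissue then contains (1 − s)N + rL Cre-positive, marker-negative cells, out of N − (1 − r)L Cre-positive cells.

Recombination depends on Cre alone. A vector with labeling efficiency e therefore labels an excess of D = erL marker-negative cells, without any reporter allele. The procedure follows from these terms.

1. Measure s in the day 10 controls.
2. Stain both groups of day 10 brains for Cre protein with marker protein, and separately with marker transcript. For each animal, divide Cre-positive, marker-negative cells by all Cre-positive cells. This is the decisive step, because a raised fraction with a stable total implies that r is near one.
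3. Inject while that holds, using a vector that labels within days, as this one does. Repeat the stain before choosing another age.
4. Recount every red cell, then classify it by marker, GABA and VGLUT1. Compare groups to estimate the transmitter change. These stains cannot show whether a cell lost its marker before or after injection.
5. Measure leak in injected Cre-negative pups, and check death with apoptosis staining and total neuron counts.
6. Estimate e as the labeled fraction of Cre-positive cells in the region. Obtain D by subtracting control from treated counts of red, marker-negative cells. Compare D/e with the fall in marker-positive cells there. A shortfall suggests that some affected cells escaped labeling.

Evidence for retention is limited to neonatal mice, and its mechanism and duration are unknown. If step 2 shows that Cre has gone, inject earlier or use a permanent lineage label.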